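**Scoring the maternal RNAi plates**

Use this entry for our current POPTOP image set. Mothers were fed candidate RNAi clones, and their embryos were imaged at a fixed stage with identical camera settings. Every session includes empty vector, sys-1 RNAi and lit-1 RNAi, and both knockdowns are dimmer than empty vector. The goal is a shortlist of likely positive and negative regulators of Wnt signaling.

Score these images in the usual way, reading lower fluorescence as weaker signaling. The direction of POPTOP becomes misleading in the L4 uterus and spermatheca, where it can rise with nuclear POP-1 and where losing the activator LIT-1 brightens it. These samples are embryos in which lit-1 knockdown dims the signal, so that reversal is absent.

1. **Confirm the controls as you open each session.** Results with this reporter are mixed across labs, so our own sys-1 and lit-1 plates are what justify the reading. Partial dimming is expected for maternal lit-1 RNAi.
2. **Compare embryos of the same stage.** Set aside arrested or damaged ones, because a developmental delay can change intensity without a specific effect on signaling.
3. **Measure a consistent region and subtract background.** Camera offset and background fluorescence would otherwise compress the differences between groups.
4. **Divide by the same session's empty-vector mean.** Use background-subtracted values for both terms. This corrects for daily changes in illumination and puts unaffected embryos near 1.
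5. **Set cutoffs from the spread of the controls.** Fix them before viewing candidates so that ordinary noise does not enter the shortlist.
6. **Assign the direction directly.** A knockdown below the lower cutoff identifies a candidate positive regulator, and one above the upper cutoff identifies a candidate negative regulator. The known activators already behave this way, so this shortlist needs no additional POP-1 imaging or seam cell counts.
7. **Repeat hits with fresh mothers and verify the inserts.** Feeding efficiency varies, and library clones are sometimes mislabeled.

Record the stage and treatment schedule with the shortlist. If the project moves to another tissue or age, repeat the lit-1 comparison before reusing these scoring rules.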